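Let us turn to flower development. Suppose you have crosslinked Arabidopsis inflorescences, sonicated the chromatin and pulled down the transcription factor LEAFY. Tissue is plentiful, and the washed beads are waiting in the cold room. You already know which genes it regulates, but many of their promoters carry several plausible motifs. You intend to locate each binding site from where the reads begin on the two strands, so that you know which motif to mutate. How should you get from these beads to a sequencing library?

Ligate the adapters to the sonicated ends, after eluting, reversing crosslinks, purifying, end-repairing and A-tailing. Each fragment spans the crosslink, so forward 5′ ends fall left of the protein and reverse ends fall right. Your site is midway between the two modes. You might expect on-bead Tn5 tagmentation to sharpen this by cutting closer. However, it can favor longer fragments and put both strands' ends on both sides, which worsens resolution. The evidence covers few factors, so plot the strands around isolated motifs in your own plant data.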